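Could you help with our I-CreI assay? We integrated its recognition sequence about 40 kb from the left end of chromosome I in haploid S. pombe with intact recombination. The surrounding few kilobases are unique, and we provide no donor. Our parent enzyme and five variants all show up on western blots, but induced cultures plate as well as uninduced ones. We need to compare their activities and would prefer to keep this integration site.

Most people would first boost expression, but even complete cutting may kill nothing here. If the tip is dispensable, degradation can continue inward for tens of kilobases until a repeat recombines with a copy at another end, leaving a viable cell with no target. This is plausible on chromosome I but needs checking at your locus.

1. Check that no essential gene lies distal to the site, then search inward to the first essential gene for repeats shared with chromosome ends.
2. Compare the parent with a catalytically dead enzyme by Southern blot during the first hours. Efficient cutting with normal plating disqualifies survival.
3. Insert a marker between the site and the telomere. Induce without selecting for it, recover colonies on noninducing medium, and replica-plate.
4. Rank variants by the fraction losing the marker minus the uninduced fraction. Confirm losses by PCR, since subtelomeric markers can be silenced.
5. Shorten induction if the scores saturate.

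This ranking follows from the mechanism but is not yet validated, so compare it with blots for a few variants.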